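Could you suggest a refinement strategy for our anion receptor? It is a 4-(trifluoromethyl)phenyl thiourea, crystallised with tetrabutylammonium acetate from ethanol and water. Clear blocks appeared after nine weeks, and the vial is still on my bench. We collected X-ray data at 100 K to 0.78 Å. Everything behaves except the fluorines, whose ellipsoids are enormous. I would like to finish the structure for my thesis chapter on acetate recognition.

Most people would first split the fluorines over two restrained orientations. Hold off, because an aryl CF₃ para to NH can become COOH during weeks in wet, basic solution. Split fluorines can hide that change despite adding ten electrons. Evidence for the reaction is thin, so test your own sample.

1. Delete the fluorines, refine, and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl. Three peaks about 106° apart at 1.33 Å, or a ring, indicate CF₃.

2. Run high-resolution negative electrospray on the mother liquor, washed crystals and original receptor separately. Look for an ion 23.998 Da below the parent.

3. If you find carboxyl, refine two unrestrained oxygens. Expect about 1.21 and 1.31 Å for an acid, or 1.25 Å each for a carboxylate. Locate the proton and recount the cations, since your acetate may now be protonated. Report the product as a different compound.

4. Use the split model only if these checks support fluorine.

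Should the receptor have changed, regrow it quickly from fresh material in dry solvent.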